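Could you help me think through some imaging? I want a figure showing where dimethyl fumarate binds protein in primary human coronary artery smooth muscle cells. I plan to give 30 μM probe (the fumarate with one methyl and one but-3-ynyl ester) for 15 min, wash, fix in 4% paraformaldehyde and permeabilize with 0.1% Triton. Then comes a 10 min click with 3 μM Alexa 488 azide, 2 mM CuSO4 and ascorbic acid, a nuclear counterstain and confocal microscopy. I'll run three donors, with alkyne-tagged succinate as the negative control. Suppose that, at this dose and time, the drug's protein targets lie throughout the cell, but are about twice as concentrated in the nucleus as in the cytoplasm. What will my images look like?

The image will map protein-bound alkyne, so the main question is whether your probe reacts where the untagged drug does. Swapping a methyl for a butynyl group could shift its preferences if binding depended on a snug fit in a pocket. Dimethyl fumarate, however, is a small electrophile whose targets are set largely by cysteine reactivity and accessibility. Your probe keeps the same double bond flanked by two esters, stays neutral and membrane permeant, and gains only three carbons. A few individual proteins may label more or less strongly, but each pixel sums many targets. To erase a twofold difference, the tag would have to favour cytoplasmic proteins as a class, and there is no good reason to expect that.

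Fifteen minutes is enough for the diester to enter cells and react with thiols. Fixation retains the protein adducts, while washing and permeabilization remove free probe and most small glutathione conjugates. The succinate lacks the reactive double bond, so it will show the background from the click reagents and the cells themselves.

You should see green fluorescence throughout each cell, with a clearly brighter nucleus that coincides with the counterstain. In unsaturated confocal sections through the nucleus, background-subtracted nuclear intensity should be roughly twice that of the cytoplasm. Overall brightness may vary among the three donors, but the pattern should hold, and the succinate controls should be nearly dark in the green channel.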